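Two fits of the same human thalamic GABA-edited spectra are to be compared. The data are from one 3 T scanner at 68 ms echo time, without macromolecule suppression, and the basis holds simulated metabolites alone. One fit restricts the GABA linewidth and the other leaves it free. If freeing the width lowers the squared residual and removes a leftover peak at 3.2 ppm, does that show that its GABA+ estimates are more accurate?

It does not, as follows from what the fit minimises. Near 3 ppm, write the difference spectrum as

y = G + M + U + B + noise,

where G is GABA, M is co-edited macromolecule signal at 3.0 ppm, U is the 3.2 ppm feature of uncertain origin, and B is the baseline. The target is G + M.

The model offers only a GABA shape g, with amplitude a and width w, and a baseline b. Its residual is

r = [G + M − a·g(w)] + U + [B − b] + noise.

Accuracy concerns the first bracket, but the fitter minimises the sum of r². An overly wide peak makes that bracket negative at 3.2 ppm, where it cancels U. The residual can therefore shrink through misassignment. Indeed, freeing w can never raise the best attainable sum of squares, whether or not the answer improves.

This algebra does not say which estimate is better. In practice, fits that broaden this way can track grey matter fraction worse. The omission of M probably contributes, though whether the harm comes through contamination by U or through unstable fitting is unsettled.

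The procedure is to model the known signal and then examine the terms separately.

1. Add m(f) ∝ exp[−4 ln 2 × (f/14)²], where f is the offset in hertz from 3.0 ppm, and scale it to two protons. This Gaussian is 14 Hz wide at half maximum and negligible at 3.2 ppm, about 25 Hz away.
2. Fit a·g + c·m + b with the other metabolites, and report a + c as GABA+.
3. Because g can still widen, plot each component, b and r on the mean spectrum from 2.8 to 3.4 ppm.
4. If the peak covers 3.2 ppm, cap w and refit about 20 spectra. If b rises into the peak, try a stiffer baseline.

If new values are a constant multiple of the old, keep the within-scanner comparisons. If ranks change or groups shift unequally, refit all spectra with a model that avoids both faults and report both sets.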